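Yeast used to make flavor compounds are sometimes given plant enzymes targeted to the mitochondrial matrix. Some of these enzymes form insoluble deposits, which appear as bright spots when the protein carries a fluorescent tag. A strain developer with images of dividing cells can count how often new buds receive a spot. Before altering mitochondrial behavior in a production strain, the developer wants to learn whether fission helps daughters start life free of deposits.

Most people would first delete DNM1 and repeat the count. However, fusion then proceeds unchecked and turns the mitochondria into nets. Matrix aggregates gather in nets, so daughters may look equally clean, or cleaner, although a useful sorting process has been lost. Expressing the count per unit of mitochondrial volume does not help, since deposits are unevenly distributed.

Instead, delete DNM1 and then FZO1, an order that protects mitochondrial DNA. Confirm that the mitochondria are tubular and do not divide, and compare this strain with the parent. Include dnm1Δ mgm1Δ, thought to have an interrupted matrix, to probe any remaining clustering. Use the single deletion only to show what nets do.

Induce the enzyme for about 90 minutes, follow spot numbers for at least as long again, and score buds in 150–300 cells per strain. Slower merging and more affected buds in the double mutants implicate fission and fusion jointly, although Mgm1 also shapes cristae. The evidence comes from one model protein, so check whether the plant enzyme's deposits also favor nets.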